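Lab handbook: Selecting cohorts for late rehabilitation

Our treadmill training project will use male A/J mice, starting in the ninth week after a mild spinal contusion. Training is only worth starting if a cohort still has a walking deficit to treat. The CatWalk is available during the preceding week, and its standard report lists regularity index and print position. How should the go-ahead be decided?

1. **Add girdle and four-paw support to the report.** These are time on both forepaws or both hindpaws alone, and time on all four. They reveal the week-eight deficit in A/J males. The standard pair can miss it, leading you to reject a suitable cohort.
2. **Keep sham-operated A/J controls.** Expect abnormal print positions and regularity of about 50% even in these animals. Another strain's reference values would make them appear to need treatment.
3. **Collect at least three nonstop crossings per mouse, with speeds.** Sample a few animals before surgery and everyone at week eight, so that the baseline is known. Verify paw labels, since errors mimic poor gait.
4. **Compare both support measures with shams, then add speed as a covariate.** Slower walking alone changes support times.
5. **Score the Basso Mouse Scale that week.** Subnormal scores show impairment even when a gait comparison finds nothing.
6. **Decide from support and Basso results together.** Start training if they show a remaining deficit, even when regularity and print position match the shams.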